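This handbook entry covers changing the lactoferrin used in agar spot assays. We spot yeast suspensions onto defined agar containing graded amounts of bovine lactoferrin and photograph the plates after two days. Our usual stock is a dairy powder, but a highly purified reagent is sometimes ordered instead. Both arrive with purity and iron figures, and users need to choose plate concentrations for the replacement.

Matching stocks by empty iron sites is customary, but it overlooks antifungal fragments. Intact protein can be roughly 16-fold weaker, even after iron removal.

1. Run 2 and 100 μg of each stock on SDS-PAGE, because overloading exposes minor fragments.
2. Plate untreated, iron-depleted and iron-loaded portions of both, because activity that survives dialysis and disappears with iron may still involve fragments.
3. Compare depleted stocks to isolate source, and treatments within stocks to isolate iron.
4. Choose concentrations from those plates, because the estimated gap rests on few products.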